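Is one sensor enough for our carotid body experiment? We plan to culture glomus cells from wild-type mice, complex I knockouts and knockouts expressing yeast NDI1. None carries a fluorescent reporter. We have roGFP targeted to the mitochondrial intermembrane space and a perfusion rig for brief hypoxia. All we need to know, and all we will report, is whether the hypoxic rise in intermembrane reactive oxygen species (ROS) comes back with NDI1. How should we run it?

Yes, one is enough. You would need a second if you meant to call the cells' redox signaling normal. In mouse glomus cells expressing NDI1 from embryonic life, acute hypoxia raises matrix ROS, whereas in wild type it lowers them. An intermembrane recording misses that difference, so the broader claim requires a matrix comparison with and without the enzyme.

You, however, are asking only whether the intermembrane rise returns. The answer depends neither on where the ROS originate nor on the state of the matrix, and your probe sits in the compartment you are asking about. I would run it like this.

1. Express the probe in all three genotypes, using several independent preparations, and check its localization.
2. Excite alternately at 400 and 484 nm. Subtract background from each channel and divide the first signal by the second. This ratio increases as the probe oxidizes.
3. Record a steady baseline, switch to hypoxic solution, then reoxygenate and follow recovery. Keep temperature, flow, exposure time and chamber oxygen tension the same across groups.
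4. End each recording with 0.1 mM hydrogen peroxide. A flat hypoxic trace is informative only if the probe can respond.
5. Express each cell's hypoxic change relative to its baseline, and average within each preparation before comparing genotypes.

Wild type shows what the rise looks like on your rig. The comparison that matters most is between knockouts with and without NDI1, since it ties any recovery to the enzyme. If the NDI1 cells show a reversible rise that the plain knockouts lack, report that NDI1 restores the hypoxic intermembrane ROS rise. Go ahead with the sensor you have.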